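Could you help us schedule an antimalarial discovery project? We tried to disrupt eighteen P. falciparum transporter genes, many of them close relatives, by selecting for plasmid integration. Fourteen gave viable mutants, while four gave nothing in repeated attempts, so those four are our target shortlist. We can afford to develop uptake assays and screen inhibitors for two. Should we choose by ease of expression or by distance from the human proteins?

Either ranking could spend your budget on transporters the parasite does not need. Allow for roughly one dispensable gene in six resisting disruption for technical reasons that repetition does not remove. Eighteen targets would then yield about three such failures, close to your four. That rate is poorly established, so check it against your record with known dispensable genes.

First, mark the shortlist "Undetermined (no integrants recovered)" and postpone assay development. Drop any candidate with a verified viable knockout elsewhere, but do not let a transposon score or knockdown decide the matter.

Next, make DiCre conditional knockouts of those remaining. Verify excision by PCR, check that the protein disappears if you can detect it, and compare induced with mock-treated parasites over about four cycles. Advance a transporter as essential only when its verified loss halts proliferation, preferably in independent clones.

Apply your two criteria to whichever genes pass, remembering that the result concerns asexual growth in your medium. Plan for the possibility that none will.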